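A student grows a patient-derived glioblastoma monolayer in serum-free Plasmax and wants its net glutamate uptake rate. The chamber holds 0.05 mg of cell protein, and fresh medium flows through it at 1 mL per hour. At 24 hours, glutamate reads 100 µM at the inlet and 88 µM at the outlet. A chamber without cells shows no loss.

1. When does a next-day sample misrepresent uptake?

It misleads when cells exhaust a single feed. Such monolayers can clear 100 µM glutamate in about 3 hours, although labs report mixed results, so check what remains.

2. Has that happened here?

It has not. Flow continually replaces the glutamate, and the outlet still holds 88 µM.

3. What is the rate?

Multiply the concentration difference by the flow and divide by protein, as usual. This gives 12 × 1 ÷ 0.05, or 240 nmol per hour per mg.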